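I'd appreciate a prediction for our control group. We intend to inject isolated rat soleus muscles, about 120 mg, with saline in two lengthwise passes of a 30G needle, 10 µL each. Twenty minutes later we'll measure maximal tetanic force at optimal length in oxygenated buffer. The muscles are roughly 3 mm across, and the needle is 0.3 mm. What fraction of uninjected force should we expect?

Your dimensions invite an estimate of lost function from the area of a hole. That works only if the harm stays inside the hole. When long elements cross the path at an angle, a probe meets new ones as it advances, and each may stop contributing altogether.

By area, your two tracks occupy about 2% of the muscle. But soleus fibers are somewhat oblique and don't run its full length, so I suspect that 98% is much too hopeful. If you expected it, a large deficit might send you hunting for bad saline or a faulty transducer.

The nearest guide I have is the rat extensor digitorum longus. There, the same two passes acutely remove about 30% of maximal specific force, probably because of this geometry. The needle accounts for the loss, and the saline has no detectable part in it. Soleus has a different architecture, so pencil in 0.7 only until you have a measurement.

To get one, compare untreated, dry-needled and saline-injected soleus muscles at the same twenty-minute mark, keeping the tracks uniform. Take stimulation right up to the force plateau, since in the other muscle the deficit is clear at 100–200 Hz and can be missed in twitches. If puncture is responsible, both needled groups should fall by similar amounts. Use your own ratio of saline to untreated force as the prediction from then on.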